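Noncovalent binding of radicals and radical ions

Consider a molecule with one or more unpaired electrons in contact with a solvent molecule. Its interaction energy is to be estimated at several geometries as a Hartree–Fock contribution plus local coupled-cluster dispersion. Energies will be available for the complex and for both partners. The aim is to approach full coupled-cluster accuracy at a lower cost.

The unpaired electrons are the significant detail, because they make the unrestricted (UHF), restricted open-shell (ROHF) and quasi-restricted (QRO) energies differ. Dispersion must come from a restricted determinant, but barely depends on which. Taking the reference energy from the same source is optional and can lose accuracy.

The default is E_UHF(AB) − E_UHF(A) − E_UHF(B) + E_disp(QRO), with every energy evaluated in the basis of AB. For halobenzene radical cations with water, this improves the average error by several tenths of a kcal/mol, even though MP2 favours ROHF for them. For small radicals and carbenes, the references perform alike. No advantage is established for neutral aromatic radicals, radical anions or metal complexes.

Examine ⟨S²⟩ for the complex and open-shell fragments. A small body of evidence indicates that severe contamination can make UHF the least accurate. Since a clean value proves nothing about the ranking, always compare all three totals with converged CCSD(T) for a representative complex.

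Retain UHF when it meets the required accuracy, change when a restricted reference is clearly better, and use full DLPNO-CCSD(T) when none suffices.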